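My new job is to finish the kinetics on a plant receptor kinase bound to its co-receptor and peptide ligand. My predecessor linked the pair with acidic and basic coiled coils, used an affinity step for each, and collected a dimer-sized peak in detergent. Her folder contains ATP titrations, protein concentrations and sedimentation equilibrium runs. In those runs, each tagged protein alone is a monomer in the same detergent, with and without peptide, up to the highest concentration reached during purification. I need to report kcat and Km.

Each protein stays monomeric even with peptide present, and that is the detail that decides my approach. The runs used the actual constructs and detergent and covered our concentrations, so they apply to this preparation.

I would hesitate if ligand drove one receptor into a stable homodimer, as EGF does with EGFR. Such a homodimer can accompany a weak heterodimer through both affinity steps and the sizing column, and the bulk rate then blends two species. Here neither protein pairs with itself, so I can treat the dimer peak as the intended complex and analyse the data I already have.

I will take initial slopes from the linear part of each time course, subtract the blank without enzyme, and fit v = Vmax[ATP]/(Km + [ATP]). Dividing Vmax by the molar concentration of complex gives kcat at the acceptor substrate concentration she used. My error estimate will include both the fit and the protein measurement.

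I will report these as constants for the ligand-bound heterodimer, stating that it was tethered and assayed in detergent.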